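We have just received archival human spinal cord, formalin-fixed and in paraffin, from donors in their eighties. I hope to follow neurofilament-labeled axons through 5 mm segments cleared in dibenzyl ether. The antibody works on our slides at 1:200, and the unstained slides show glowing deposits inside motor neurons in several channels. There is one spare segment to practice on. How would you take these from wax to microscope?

The deposits are probably lipofuscin, and the key is to treat them with copper before any antibody goes in. Applied afterward, in the usual slide order, copper would weaken your axon signal as well.

1. Dewax and rehydrate, dehydrate through tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate.
2. Bleach for 20 hours in 28% hydrogen peroxide with 4% THF, in darkness at 4°C. Give two one-hour PBS washes.
3. Shake for three hours at room temperature in a foil-wrapped tube of 10 mM copper sulfate and 50 mM ammonium acetate, pH 5.
4. Repeat both washes and add one overnight.
5. Permeabilize, block, and stain at 37°C, adding four 1:800 doses half a week apart. The quench will survive these weeks.
6. Once labeling is complete, wash and pass through THF, dichloromethane, and dibenzyl ether.

Not every lab sees the same benefit, so quarter your spare to test with and without copper, each with and without primary. Image all four alike. Proceed if the deposits darken while axon brightness above background holds, both superficially and centrally.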